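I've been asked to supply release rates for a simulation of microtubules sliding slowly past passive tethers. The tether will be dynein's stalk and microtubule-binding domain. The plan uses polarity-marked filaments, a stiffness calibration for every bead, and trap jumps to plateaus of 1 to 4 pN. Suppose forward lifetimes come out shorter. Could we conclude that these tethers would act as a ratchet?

I might worry about bead-to-bead errors in force, but individual calibration covers that. My real difficulty is that rates measured after a sudden load would be used to describe a gradual one. That transfer works only if release depends on the present force alone. Wherever the onset can alter a bond, the lifetime describes the loading history too.

Here the simulated tethers take up strain slowly, whereas a jump can load mine at up to 25,000 pN/s. This fragment can release faster forward under jumps and yet show no preference under slow ramps. The spike may be responsible, though that isn't established. I could be feeding the model an inflated forward rate, and it would duly produce a ratchet.

So shorter lifetimes alone wouldn't justify the conclusion. I'll run ramps on the same preparation, with the trap fixed and stiffness times stage speed at 5–6 pN/s, keeping attachments that start unloaded. Line fits to the final 200 ms will give the true loading rate r(F). Multiplying by the rupture-force density and dividing by the surviving fraction gives the release rate, which I'll overlay on the jump rates for each direction. If they differ, I'll report the asymmetry as protocol dependent and give the modelers the ramp values.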